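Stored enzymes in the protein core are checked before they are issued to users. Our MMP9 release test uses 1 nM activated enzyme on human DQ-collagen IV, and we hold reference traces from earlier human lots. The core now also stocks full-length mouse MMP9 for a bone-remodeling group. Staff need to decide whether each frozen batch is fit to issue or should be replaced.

1. Enter the enzyme species and substrate species on the batch sheet, and assign mouse batches to a gelatin test. Mouse MMP9 can be active yet reportedly give only background on human DQ-collagen IV. The existing release test could therefore reject every good mouse batch, along with its replacement.

2. Incubate an aliquot with APMA overnight at 37°C to activate it, since the stored protein is a proenzyme. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

3. Measure cleavage of 25 µg/ml porcine DQ-gelatin over 30 minutes, because both species accept this substrate. Start mouse batches at 1 nM and a human control at 0.25 nM, and include substrate-only wells. These loadings do not mean that one enzyme is four times as active.

4. Run serial dilutions to locate the range where initial rate scales with enzyme. Within it, record (sample slope − blank slope) / enzyme concentration. Judge storage losses against a mouse reference on gelatin, so that species differences are not mistaken for decay.

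5. Check the collagen pairing once with our own reagents, because the mouse negative rests on little evidence. Incubate each enzyme at 1 nM with 25 µg/ml substrate for three hours at 37°C, using 495 nm excitation and 515 nm emission. Expect human wells to gain fluorescence and mouse wells to match the blank.

6. Base mouse release on the gelatin result. When the batch cleaves gelatin and human enzyme cleaves the collagen lot, flat mouse collagen wells are no reason for disposal. When gelatin also fails, repeat activation and then question the batch.

7. Name the test substrate on the certificate, and recommend gelatin or peptide for inhibitor work, which needs a clear uninhibited signal. Make no claim about mouse collagen, higher enzyme concentrations, or activity in animals, since this check covers none of them.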